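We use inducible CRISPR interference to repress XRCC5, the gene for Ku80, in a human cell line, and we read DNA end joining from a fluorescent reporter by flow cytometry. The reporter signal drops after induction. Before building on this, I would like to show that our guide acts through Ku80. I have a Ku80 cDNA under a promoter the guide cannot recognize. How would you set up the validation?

Most people would transfect that cDNA and reject the guide if the signal stayed low. However, Ku80 and Ku70 stabilize each other, and Ku70 typically declines when Ku80 is lost. Your replacement could be short of a partner even though the guide never touched the Ku70 gene, so failure would not prove off-target repression.

Make Ku80 plus Ku70 a central condition. Run it beside empty vector, Ku80 only, and Ku70 only in repressed cells, with a non-targeting guide as the reference. Express both proteins from one vector so they reach the same cells, and gate on a transfection marker. Put Ku70 and the pair into unrepressed cells to check for overexpression effects.

Find the smallest Ku80 dose that fully restores the signal with Ku70 present, comparing against both repressed and reference cells. Recovery unique to the pair supports specificity, especially if repressing Ku70 mimics the defect.

Newly made endogenous Ku70 may be enough, so treat co-expression as something to test. Blot soluble and total Ku80 with and without added Ku70.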